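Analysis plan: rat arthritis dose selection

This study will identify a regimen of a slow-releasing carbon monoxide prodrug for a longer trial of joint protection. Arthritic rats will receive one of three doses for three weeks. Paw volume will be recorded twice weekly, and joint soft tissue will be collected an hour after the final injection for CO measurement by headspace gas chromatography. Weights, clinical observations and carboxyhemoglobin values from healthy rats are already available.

Selection will rest on paw swelling and tolerability. Each dose will run alongside a matched amount of CO-depleted product, so that effects of the carrier molecule are not credited to CO.

For each pair, we will fit log(paw volume) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by rat. The lowest tolerated dose will advance if its 95% confidence interval for d lies below zero and its benefit reaches a minimum recorded before dosing. Joint histology will serve as confirmation. Any alternative schedules will run concurrently with equal weekly totals.

Joint CO will neither qualify nor disqualify a dose. The assay pools drug-derived gas with endogenous CO, and normal differences among animals can conceal a small, short-lived addition that is enough to act. Demanding an increase could therefore favor an unnecessarily high dose.

We will report CO means and standard deviations, with the group size needed to detect a given difference, 16×(SD/difference)². Evidence in rat joints is thin, so we will also explore whether these readings follow response.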